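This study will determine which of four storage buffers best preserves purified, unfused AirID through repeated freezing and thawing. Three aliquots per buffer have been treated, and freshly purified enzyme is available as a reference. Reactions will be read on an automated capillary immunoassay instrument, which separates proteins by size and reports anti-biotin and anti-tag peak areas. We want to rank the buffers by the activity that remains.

The primary outcome will be biotin on an added AviTag substrate. We will not score the enzyme's own biotin peak, because unfused AirID, unlike BioID or TurboID, lacks detectable self-labelling when active. Scoring that peak could make every buffer appear to fail.

Equal amounts of enzyme, verified by the anti-tag peak, will receive biotin, ATP and a substrate that resolves clearly from AirID. Final buffer composition will be matched, and reaction time and loading will be kept within the linear range.

Retained activity will be calculated as (sample − blank) / (fresh reference − blank), using substrate peak areas and a no-enzyme blank. Buffers will be ranked by their means. If the reference fails, we will check the enzyme, biotin and ATP before ranking anything.

Evidence for absent self-labelling is limited to conventional blots, so we will inspect an enzyme-only capillary for trace signal without scoring it. Since the ranking measures catalysis alone, proximity labelling will be confirmed separately with a bait fusion and its known partner, against free AirID and non-binder controls.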